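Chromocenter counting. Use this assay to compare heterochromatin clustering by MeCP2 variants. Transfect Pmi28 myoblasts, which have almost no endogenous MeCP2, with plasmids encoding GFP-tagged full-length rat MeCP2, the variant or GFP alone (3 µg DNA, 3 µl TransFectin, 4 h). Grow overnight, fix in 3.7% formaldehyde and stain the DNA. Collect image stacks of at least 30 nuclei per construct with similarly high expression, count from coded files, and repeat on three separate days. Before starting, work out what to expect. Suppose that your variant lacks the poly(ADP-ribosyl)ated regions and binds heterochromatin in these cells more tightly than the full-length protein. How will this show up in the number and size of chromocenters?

Let's start with what we are counting. Each chromocenter in a mouse nucleus is a cluster of pericentric heterochromatin from several chromosomes. MeCP2 binds this methylated DNA and promotes fusion of the clusters. Since the amount of satellite DNA is essentially fixed, more clustering means fewer, larger spots. Poly(ADP-ribose) is bulky and negatively charged, so removing its attachment regions fits with the tighter binding we are told to assume.

Could tighter binding fail to produce more clustering? The deleted regions might also help bridge chromatin fibers, or a very slowly exchanging protein might hold clusters in place. To reverse our prediction, either effect would have to outweigh the gain in occupancy. But the variant still binds heterochromatin well, MeCP2 clustering generally rises with the amount bound, and the methyl-CpG-binding domain itself supplies considerable clustering activity. We have no particular reason to expect a reversal.

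We should also consider a ceiling, because we are choosing highly expressing cells. If full-length MeCP2 had already driven all possible fusion, the variant could add nothing. Overnight expression usually leaves many separate chromocenters, though, so there should be room for a further shift. Matching expression by total nuclear GFP and counting in the DNA channel will keep the variant's brighter foci from biasing the comparison.

So we expect the variant to give fewer and larger chromocenters than full-length MeCP2, with GFP alone giving the most numerous and smallest. The distributions will probably overlap, with the variant shifted toward lower counts. As a rough illustration, a fall from 20 to 15 chromocenters at constant total volume would raise mean volume by a third but diameter by only about 10%, so number will be the clearer readout. Any extra compaction would make the size increase somewhat smaller.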